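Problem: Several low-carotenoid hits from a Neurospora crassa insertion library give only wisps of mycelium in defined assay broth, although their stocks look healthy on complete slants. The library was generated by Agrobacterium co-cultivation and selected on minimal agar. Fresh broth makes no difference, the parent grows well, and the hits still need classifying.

Likely cause: These may be auxotrophs. Minimal selection can recover them, possibly through feeding by other cells on the plate, and a yield screen concentrates them because they barely grow.

Action: Isolate single spores on complete medium and verify that no bacteria remain. Inoculate equal numbers of washed spores into separate tubes of complete, minimal and assay media, including parental controls. Where only complete medium supports growth, test nutrient pools and then their components. Classify the defect as nutritional if a supplement restores mycelial mass and carotenoid yield. Selection history alone cannot exclude this.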